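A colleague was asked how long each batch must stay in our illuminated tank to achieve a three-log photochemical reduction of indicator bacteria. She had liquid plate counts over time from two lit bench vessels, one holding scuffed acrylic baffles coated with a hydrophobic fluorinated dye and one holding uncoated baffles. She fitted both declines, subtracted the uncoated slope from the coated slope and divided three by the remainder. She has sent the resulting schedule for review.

A fall in liquid counts includes cells that stick to a surface as well as cells that die, and sticking depends on the surface actually exposed. Scuffed acrylic may take up many bacteria while the same acrylic under a fluorinated dye takes up almost none. Her subtraction may therefore remove a loss absent from the coated vessel, making the rate too low and the batch too long. If the uncoated slope were half the coated one and wholly absent after coating, she would double the required time.

The schedule should be recalculated as follows.

1. Run both baffle types with and without illumination, at least three times each. Hold roughness, packing, aeration, temperature and sampling times constant.
2. Plot log10(initial count / current count) against time, and fit slopes k where the plots are reasonably straight.
3. Compare the uncoated slopes. Agreement implicates the acrylic, while a steeper lit slope reveals light or heat damage.
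4. Assuming independent losses, obtain k(photo) = [k(coated, lit) − k(coated, dark)] − [k(uncoated, lit) − k(uncoated, dark)].
5. If the coated dark slope is negligible and the uncoated slopes agree, use essentially the entire coated lit slope. Note the uncoated loss separately. If dark loss is substantial, or light might promote attachment, recover and plate cells from the baffles and work from total survivors.
6. Calculate batch time as 3 / k(photo), and confirm it with a full-length run.
7. Soak coated baffles in buffer and illuminate that buffer with uric acid. Probe loss beyond a fresh-buffer blank suggests leached dye is contributing.

Keep baffle spacing and mixing comparable in the tank. Bacteria diffuse passively only about 85 µm in two hours, so transport can limit killing. Reduced adhesion is supported only for one strain and coating in buffer, so repeat the coated dark measurement with the tank's water and with fouled baffles.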